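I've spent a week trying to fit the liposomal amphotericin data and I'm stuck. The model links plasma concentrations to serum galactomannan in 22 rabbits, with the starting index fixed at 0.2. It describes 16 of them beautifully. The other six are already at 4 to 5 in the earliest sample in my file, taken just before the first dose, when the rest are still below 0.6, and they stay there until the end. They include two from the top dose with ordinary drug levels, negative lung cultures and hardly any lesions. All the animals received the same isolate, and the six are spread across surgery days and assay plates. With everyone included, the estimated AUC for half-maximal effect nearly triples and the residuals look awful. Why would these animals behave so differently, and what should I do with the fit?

My best bet is that those six were positive before infection, and their flat readings are at the assay ceiling. Uninfected rabbits can have persistently high galactomannan. They were high before dosing, so this isn't drug failure. With the baseline fixed at 0.2, the model can only explain them by making the drug look weaker.

1. Test stored pre-inoculation sera, or find those results. If they're high, the source is uncertain, but check feed, hay, bedding, gluconate-containing fluids and antibiotics such as piperacillin-tazobactam. Background antigen would fit the two nearly clean lungs.
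2. If they're negative, keep those animals in. Heavier early infection becomes likelier, although exposure after inoculation remains possible. Check inoculation and sampling times. Antigen can linger after cultures clear.
3. Either way, reassay early and late samples at 1:10 and 1:100 in negative serum, because saturation could hide a substantial fall.

For the fit, estimate each rabbit's baseline or start from its measured value, and treat saturated readings as right-censored. If they were positive before inoculation, exclude them from the galactomannan model using a rule applied to all 22, blind to treatment, but keep their pharmacokinetic, culture and lesion data. Don't just subtract the baseline, since high background masks change. Report exclusions by group and show both fits.

If no serum remains, use the censored fit of all 22 as your main analysis and show the 16 as a sensitivity analysis. Poor fit alone doesn't justify dropping them.

Next time, screen before catheter surgery and again within a day before inoculation. Read the results before randomizing, while you can still replace persistent positives.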